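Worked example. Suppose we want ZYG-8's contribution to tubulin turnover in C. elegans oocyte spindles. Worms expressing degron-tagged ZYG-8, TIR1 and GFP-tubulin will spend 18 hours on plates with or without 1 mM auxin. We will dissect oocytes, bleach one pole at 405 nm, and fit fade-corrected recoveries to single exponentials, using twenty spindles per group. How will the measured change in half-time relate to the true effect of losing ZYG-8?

I first ask what auxin does besides degrading ZYG-8. Eighteen hours at 1 mM can affect stress responses, but worms ordinarily remain fertile and produce viable embryos at this dose, which argues against substantial spindle disruption. Its solvent, typically about 0.25% ethanol, is similarly mild. To mislead me, either would have to shift turnover about as much as losing a spindle regulator does, which seems unlikely. Auxin-treated worms lacking the degron would confirm that.

Could auxin sensitise the spindle to bleaching? It absorbs near 280 nm and negligibly at 405 nm, so I expect little added damage. GFP-tubulin, dissection medium and mounting are shared by both groups, and fade correction handles imaging losses.

I also consider whether the groups really have full and absent ZYG-8. TIR1 can degrade some tagged protein without auxin, narrowing the difference, but a loss large enough to matter would probably disturb control spindles visibly. Dissection may remove auxin, but minutes allow little resynthesis.

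I expect the measured change in half-time to track the true effect of losing ZYG-8 in direction and approximate size, with a longer half-time indicating slower tubulin turnover at the pole.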